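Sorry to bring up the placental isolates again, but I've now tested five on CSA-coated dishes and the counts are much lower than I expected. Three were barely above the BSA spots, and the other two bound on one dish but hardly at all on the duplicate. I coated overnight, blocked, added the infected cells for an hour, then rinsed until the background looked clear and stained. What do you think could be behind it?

My best bet is the rinse. Washing until the background looks clear gives every dish a different treatment, and can strip specifically bound cells. That would explain the disagreeing duplicates, although the three uniformly low isolates could have another cause.

In order, I would consider these:

- Washing may be too harsh or variable. Fix the number of washes, starting with three or four, using warm binding medium added at the dish wall. Rock gently and never let the spots drain dry.
- The CSA coating may be patchy, since it adsorbs poorly to plastic. Try fresh CSA at 100 µg/mL in PBS overnight in a humid box, using one batch of bacteriological dishes. If binding stays uneven, decorin or placental proteoglycan attaches better through its protein core.
- There may be too few healthy, mature parasites. Check stage and parasitemia on a Giemsa smear. Mature any rings for roughly 18 to 24 hours, and enrich magnetically if parasitemia is low.
- The medium may be turning alkaline. Use bicarbonate-free RPMI with 25 mM HEPES at about pH 7.2 for incubations in air.

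Before spending another isolate, run a recently CSA-selected line such as CS2 or FCR3-CSA on triplicate dishes, comparing your current rinse with the fixed gentle one. Look at the spots after each wash. Cells that bind and then disappear implicate washing, while bare patches or failure with both methods suggest coating or medium. If the line binds reproducibly, look to the isolates, some of which really are weak binders.

For the next samples, include that line every time, plus cells preincubated with 100 µg/mL soluble CSA on a separate dish. Low binding that soluble CSA abolishes is still real binding. Fix with 2% glutaraldehyde before staining so that you lose nothing at that step, and record bound cells per mm² alongside input parasitemia.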